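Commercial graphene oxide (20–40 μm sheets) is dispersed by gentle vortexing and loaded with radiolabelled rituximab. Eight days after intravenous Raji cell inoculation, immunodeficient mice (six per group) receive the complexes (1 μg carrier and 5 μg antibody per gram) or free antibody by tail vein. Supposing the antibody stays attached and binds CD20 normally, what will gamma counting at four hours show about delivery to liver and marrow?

The label reports wherever the antibody goes, and the attached antibody must follow its carrier. Gentle vortexing disperses graphene oxide but barely breaks it, so the sheets remain about 20–40 μm across. Injection saline and plasma screen their charge and can encourage stacking, although the protein coat partly opposes this.

The tail vein also does more than admit the dose: it sends it first through lung capillaries roughly 5 μm wide. Thin sheets can fold, and small fragments will pass, but most of the material would have to do so to preserve delivery. That is unlikely for protein-laden sheets several times wider than the vessels. The small dose, roughly 20 μg of carrier per mouse, limits obstruction without preventing trapping, and normal CD20 binding cannot help antibody that never reaches the tumour.

At four hours, the complexes should therefore give high lung counts, low blood counts and less marrow delivery than free antibody, which will still circulate and reach both organs. Liver delivery will probably be limited too, with much of its signal reflecting Kupffer cell capture of escaping fragments rather than tumour binding. The sheets should be sonicated and filtered to submicron size before loading, their size checked in serum, and lungs and blood counted alongside liver and marrow.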